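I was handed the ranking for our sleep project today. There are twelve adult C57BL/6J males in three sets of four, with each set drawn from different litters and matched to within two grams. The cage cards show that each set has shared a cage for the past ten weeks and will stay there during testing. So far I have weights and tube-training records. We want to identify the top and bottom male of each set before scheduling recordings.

My first thought is to run ordinary daily tube tournaments. Is there already a relationship for those contests to reveal?

I would doubt it if these were singly housed strangers meeting only in the tube. Such males can keep exchanging ranks over a week, probably because they get too little territorial interaction, and I would first have each pair meet in both home cages. But mine have lived together for ten weeks. Coming from different litters does not make them strangers now, and cohoused males can form hierarchies unaided. I will leave the housing alone and use the usual procedure.

1. I will test all six pairs within each cage, recording the mouse that backs out as the loser.
2. I will repeat that round robin the same day with the animals' order reversed, and keep this schedule for at least seven days.
3. After each round robin, I will rank by wins and update Elo ratings, which move more after an upset.
4. I will score stability between successive round robins, from zero if every rank changes to one if none does. For each pair, I will also count consecutive repeats of the outcome, resetting to zero at a reversal and capping at four.
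5. I will compare both measures with simulated coin-flip contests, since even random wins put somebody first.
6. I will schedule recordings once a cage beats chance and its ranks have held for at least four round robins.

I expect the top male to be the easiest to identify. The bottom one may be less steady, so I will read his record separately. Laboratories have had mixed results with how readily tube ranks settle, which is a reason to check our own reversal rates before promising a date. The first tournament can be tomorrow.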